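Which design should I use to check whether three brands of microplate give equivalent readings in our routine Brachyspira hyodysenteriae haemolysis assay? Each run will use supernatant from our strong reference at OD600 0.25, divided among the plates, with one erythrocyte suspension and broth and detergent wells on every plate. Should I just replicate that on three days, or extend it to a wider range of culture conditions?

Best answer: Background absorbance from the plastic is covered, since each plate has its own controls.

Comparing several candidates under one inherited condition can be unfair if each has its own optimum. A single buffer for encasing proteins in silica, for example, can capture basic proteins well and acidic ones hardly at all. With your organism, strains respond differently to density, so an isolate weak at 0.25 may be fully haemolytic at 0.55 and needs retesting before it is labelled.

That requires different strains on the two sides of the comparison. All your plates receive the same supernatant from the same culture, so none can get a strain whose activity appears later.

Use your first design. Keep the routine harvest, calculate percentage lysis from each plate's controls, and compare the brands within each of the three runs.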